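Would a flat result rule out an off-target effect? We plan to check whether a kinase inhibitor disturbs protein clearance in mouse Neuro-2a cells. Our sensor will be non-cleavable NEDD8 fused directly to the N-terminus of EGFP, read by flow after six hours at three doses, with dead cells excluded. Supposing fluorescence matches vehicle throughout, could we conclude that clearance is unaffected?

Best answer: You would be arguing from the silence of a tag that is joined flush to another protein. Attachment can itself silence a tag, and then low signal has two explanations: the protein is being removed, or it's present and invisible.

For your sensor, invisibility is a known problem. It gives very little light in mammalian cells, probably because the adjacent NEDD8 upsets EGFP's folding or maturation. Blocking autophagy can double or triple the protein with no fluorescence increase. Your compound could do likewise and be declared clean, so that conclusion wouldn't follow.

Rebuild the sensor with an eight-residue spacer, which allows fluorescence and retains rapid degradation. Then test it in Neuro-2a cells by inhibiting ubiquitin E1 with 10 µM MLN7243 for two to three hours. Work out the added fluorescence per unit of added protein, using flow and a quantitative GFP blot of matched samples. A value severalfold below that of a proven destabilized GFP on the same membrane calls for another spacer. Even a good value doesn't establish that flow will detect an autophagy block, so blot your compound-treated cells before reporting no effect.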